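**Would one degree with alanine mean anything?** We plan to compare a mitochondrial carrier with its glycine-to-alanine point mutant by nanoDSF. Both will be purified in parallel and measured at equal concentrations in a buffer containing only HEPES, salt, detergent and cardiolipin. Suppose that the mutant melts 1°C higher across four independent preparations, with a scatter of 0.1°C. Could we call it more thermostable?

**Best answer:** A small gain involving alanine resembles a familiar trap, in which an additive that stabilizes many proteins is mistaken for a ligand of one. Free glycine or alanine at 10 mM can raise a carrier's melting temperature by about 0.5–1°C, whatever it transports, so substrate hits need checking on unrelated carriers.

Although unexplained, that effect requires the compound to be in the solution. Your buffer contains no free amino acid, and your alanine is a residue in the chain. So yes, the comparison would support your claim. Report the mutant as modestly more thermostable under these conditions, giving the mean difference and its uncertainty across preparations.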